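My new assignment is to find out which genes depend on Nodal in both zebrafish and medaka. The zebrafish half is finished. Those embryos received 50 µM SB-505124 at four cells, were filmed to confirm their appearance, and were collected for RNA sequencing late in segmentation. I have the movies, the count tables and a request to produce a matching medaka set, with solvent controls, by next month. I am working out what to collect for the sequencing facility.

I must let the medaka become blastulae before adding the inhibitor. Earlier exposure reportedly makes them disintegrate, so copying the zebrafish timing could leave me sequencing dying tissue. After roughly 6–8 hours at 28 °C, I will confirm the stage by eye and begin continuous treatment at just 7.5 µM. I will collect intact embryos once the movies show somite loss and severe neural defects, often with fused eyes. Since the recipe is only narrowly tested, I will try one clutch first. My comparison must also acknowledge the different exposure windows.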